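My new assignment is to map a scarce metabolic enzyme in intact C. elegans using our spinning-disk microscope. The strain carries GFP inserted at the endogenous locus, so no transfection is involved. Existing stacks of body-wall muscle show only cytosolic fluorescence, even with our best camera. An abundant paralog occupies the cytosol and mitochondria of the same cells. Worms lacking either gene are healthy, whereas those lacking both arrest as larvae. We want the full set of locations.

Every stack so far comes from worms that still make the abundant paralog, and the larval arrest suggests redundancy. Under those conditions, a mitochondrial pool could stay invisible. Neither an endogenous tag nor a better camera rules that out.

My priority is to cross the tagged allele into a verified paralog null and image it beside the original strain at the same age. A strong muscle-promoter fusion in wild type will be my second test.

I will need a red mitochondrial marker throughout, marker-only worms of both genotypes for thresholds, and tagged paralog as a positive control. I will hold settings constant, expose for mitochondria, inspect single planes and record the fraction of positive cells per animal.

Signal in both tests would support mitochondrial targeting without telling me the wild-type amount. Overexpression signal alone might be misrouting. I will also measure the transcript in the null. Evidence for this effect is limited to one plant pair, and stable lines can be too dim to exclude a location, so I will check wild-type mitochondrial proteomics either way.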